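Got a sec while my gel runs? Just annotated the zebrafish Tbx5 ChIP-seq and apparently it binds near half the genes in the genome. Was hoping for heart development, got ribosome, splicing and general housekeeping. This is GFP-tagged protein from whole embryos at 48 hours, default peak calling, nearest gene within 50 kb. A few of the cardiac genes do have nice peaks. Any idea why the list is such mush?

Most likely you have real cardiac sites buried under weak peaks at busy promoters. Tbx5 is normally in a small fraction of cells at 48 hours, so whole embryos give mostly background, and highly expressed genes turn up in almost any ChIP. Your 50 kb rule then gives nearly every weak peak a gene.

1. Check for promoter background first. Run motif discovery on 100 bp around the top 1,000 summits, separating promoters from distal sites. If only the distal set has centred T-box motifs, concentrate there. Call against input and keep peaks that replicate. In MACS2, also call without input at the same fixed fragment length, since an input that underestimates background can add weak peaks. If it mainly adds flat, motif-poor ones, use the no-input list, minus sites that also pile up in the input.
2. Tighten the annotation. Assign promoter peaks within about 2 kb, and analyse distal peaks with rGREAT, ideally against open chromatin from the same stage. Cardiac terms appearing now would suggest dilution was the problem.
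3. Look at what drives the fusion. A ubiquitous or heat shock promoter can produce real binding in the wrong tissues, especially if the housekeeping peaks carry motifs too. That needs endogenous or cardiac expression.

Start with the motif check, using your nice cardiac peaks as a guide to believable signal. If even the strongest peaks lack the motif, I'd repeat with a nuclear GFP control and enriched hearts, or try CUT&RUN on sorted cardiomyocytes. Don't discard fin or eye genes along the way, since Tbx5 works there too.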